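Put the dye Cy3 on one peptide and Cy5 on another, let them assemble into fibers, and see how well they mix. Now exchange the dyes. The answer can change, even with only one molecule in twenty labelled, probably because each dye disturbs each peptide differently. On a small molecule, the marker is part of the chemistry.

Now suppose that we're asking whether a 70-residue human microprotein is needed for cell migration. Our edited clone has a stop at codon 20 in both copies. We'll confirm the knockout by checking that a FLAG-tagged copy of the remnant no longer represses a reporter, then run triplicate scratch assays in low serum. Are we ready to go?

Our dye is FLAG, eight mostly charged residues on a carrier of nineteen, and our readout is repression instead of mixing. The clone's own peptide carries nothing. If FLAG disables it, we'll approve a false knockout and perhaps dismiss a protein that migration needs.

So, not yet. We can't know that this happens here, but one inhibitor's remnant of about that length apparently works fully until it's tagged. And swapping labels won't do, because different tags can all inactivate it. Test the exact allele, untagged, alongside wild type, empty vector and a construct that makes no peptide. A real knockout should match the peptide-free construct. Then include cells with the coding region deleted, sparing any overlapping genes, in your scratch assays.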